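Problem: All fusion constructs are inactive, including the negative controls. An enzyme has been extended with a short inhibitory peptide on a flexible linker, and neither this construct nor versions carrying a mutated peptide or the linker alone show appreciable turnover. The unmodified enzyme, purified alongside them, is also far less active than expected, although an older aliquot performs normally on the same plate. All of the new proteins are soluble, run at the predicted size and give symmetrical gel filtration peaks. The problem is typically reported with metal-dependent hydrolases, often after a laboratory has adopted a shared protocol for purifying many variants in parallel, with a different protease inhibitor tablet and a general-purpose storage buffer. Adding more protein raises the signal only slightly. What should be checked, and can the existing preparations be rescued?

The likeliest cause is loss of the catalytic metal, since even the unmodified enzyme is affected. Check the inhibitor tablet and storage buffer for EDTA or EGTA, and for DTT, which also binds zinc.

The preparations can usually be rescued. Desalt into chelator-free HEPES, incubate aliquots with the native metal for 30 to 60 minutes, and assay beside the older enzyme treated identically. Try 1 to 100 µM for zinc, as excess inhibits, 0.1 to 1 mM for manganese, or 1 to 10 mM for magnesium. Recovery confirms the diagnosis.

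If activity stays low, nickel from the purification may occupy the site, so dialyse against EDTA, remove it, and reconstitute overnight. Failing that, repurify using the old protocol with EDTA-free inhibitors. Judge the peptide only once the unmodified and linker-only controls recover.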